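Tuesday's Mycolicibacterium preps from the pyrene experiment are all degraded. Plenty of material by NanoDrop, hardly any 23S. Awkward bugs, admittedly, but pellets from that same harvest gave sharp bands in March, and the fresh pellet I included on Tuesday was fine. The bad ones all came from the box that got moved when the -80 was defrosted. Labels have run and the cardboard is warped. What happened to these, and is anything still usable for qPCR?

That box almost certainly thawed during the defrost, letting RNases work in the damaged cells. The run labels and warped cardboard fit, and your March and fresh preps clear the harvest and method.

I wouldn't trust these for expression ratios, because transcripts decay at different rates. Look first for March RNA or cDNA, or pellets stored elsewhere. Otherwise, repeat the exposure.

If they're irreplaceable, add lysis reagent to any remaining pellets while frozen, and use random hexamers with 70 to 100 bp amplicons. Compare target-to-reference ratios against matching March material if you have any. Agreement would support reporting large changes cautiously, among similarly degraded samples.

The pellets should still be fine for DNA qPCR, so relabel those you can identify with certainty.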